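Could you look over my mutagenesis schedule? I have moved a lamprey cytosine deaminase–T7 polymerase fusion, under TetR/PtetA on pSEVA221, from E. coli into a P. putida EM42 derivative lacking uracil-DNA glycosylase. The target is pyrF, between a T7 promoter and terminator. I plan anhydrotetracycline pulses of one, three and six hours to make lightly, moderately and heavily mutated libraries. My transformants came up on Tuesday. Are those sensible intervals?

A Tet cassette that is tight in E. coli can run almost flat out in P. putida without inducer, even at low copy. For yours, expect roughly 1-fold induction, so pulse length may control nothing. Assume mutations have accumulated since transformation.

First, put GFP in that exact cassette and backbone. Run cytometry on both hosts with zero and 0.5 µM inducer at zero, one and two hours, including empty-vector cells. From the medians, compute (induced − empty)/(uninduced − empty). This check matters because the failure has no known independent retest, and other labs get regulation from some cassettes with the same name.

If the peaks separate, titrate. If they are bright and superimposed, with a ratio near one, pulses will require a changed or retuned regulator.

Alternatively, start from fresh transformants and vary the biology. Intact glycosylase or rat deaminase gives much lighter mutagenesis than your present combination. Calibrate with dilution-corrected counts on uracil plus 5-fluoroorotic acid divided by counts on uracil alone, including polymerase-only controls in each repair background. Then sequence pyrF and beyond its terminator.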